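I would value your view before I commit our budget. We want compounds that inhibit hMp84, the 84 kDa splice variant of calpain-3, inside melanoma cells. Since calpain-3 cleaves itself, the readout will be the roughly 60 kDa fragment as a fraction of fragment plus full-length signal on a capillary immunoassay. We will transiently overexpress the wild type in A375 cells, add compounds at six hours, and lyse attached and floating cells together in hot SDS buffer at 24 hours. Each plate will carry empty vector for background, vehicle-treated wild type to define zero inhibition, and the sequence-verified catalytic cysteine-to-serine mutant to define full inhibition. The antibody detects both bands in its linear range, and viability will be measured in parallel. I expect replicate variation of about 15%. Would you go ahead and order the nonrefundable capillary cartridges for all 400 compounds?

Several of the usual ways to lose this screen are already covered. Hot SDS should stop calpain-3 from cleaving itself after lysis, and collecting floating cells keeps you from discarding those most affected by the protease. A ratio within each sample absorbs much of the variation in transfection, while the viability assay will flag toxic compounds. Dosing at six hours also precedes most of the protein's synthesis, so little fragment should predate treatment.

What I cannot find in your plan is a measurement of the distance between zero and full inhibition. Sequencing establishes that the mutant lacks its catalytic cysteine, but does it remain intact in A375 cells? The region that calpain-3 cuts in itself is exposed and susceptible to proteolysis. These cells contain ubiquitous calpains and other proteases, and may contain active calpain-3 of their own, so an inactive molecule could still yield a fragment near 60 kDa. Empty vector would not reveal this, because it supplies no overexpressed substrate to be cut.

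Suppose the wild type gives a fragment fraction of 0.6, and your 15% variation is a relative standard deviation. If the mutant gives almost zero, the controls are separated by more than six wild-type standard deviations, and the screen is workable. If the mutant gives 0.4, the entire window is 0.2, against a standard deviation of 0.09. A compound that halved self-cleavage would then move the signal by about one standard deviation, and dozens of inactive compounds among your 400 would look as good by chance. Having the mutant on every plate would expose the problem, but only after the money was spent.

The assay may well work, but I cannot tell which case you have, and finding out costs little. I would hold the full order and first run wild type, mutant and empty vector through the exact protocol in three independent transfections, using a few cartridges. Buy the rest if the gap is around six times the controls' average standard deviation or more.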